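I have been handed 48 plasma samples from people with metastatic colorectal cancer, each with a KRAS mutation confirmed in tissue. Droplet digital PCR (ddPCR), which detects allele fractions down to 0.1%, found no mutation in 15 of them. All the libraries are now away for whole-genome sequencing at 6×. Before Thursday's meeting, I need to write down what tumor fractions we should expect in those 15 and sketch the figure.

Writing "all below 0.2%" would wrongly make one locus a ceiling for the genome. Some negatives may carry substantial tumor DNA, so my axis needs room for tens of percent. Even truly low samples could stall near 5% in ichorCNA, despite 6× coverage and low-purity settings. They could also fall under 3% or to zero, which would not exclude tumor DNA. I'll measure our floor using healthy plasma kept outside the reference panel, plus patient plasma independently known to have low burden. Anything well above it I'll treat as plausibly real.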